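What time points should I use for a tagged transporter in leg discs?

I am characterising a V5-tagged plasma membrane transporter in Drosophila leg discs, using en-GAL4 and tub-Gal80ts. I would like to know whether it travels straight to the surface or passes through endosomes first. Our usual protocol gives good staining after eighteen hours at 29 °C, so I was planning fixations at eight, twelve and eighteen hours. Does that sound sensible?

Start much earlier, with a two-hour shift. The time needed for strong staining can greatly overstate the time needed for first detection. For tagged Notch in wing discs, two hours can yield isolated positive cells whose protein is still in perinuclear endoplasmic reticulum. By eight hours, your transporter could occupy every station on its route, hiding their order.

Fix one batch straight after the shift and scan the en domain at high power, collecting stacks from top to bottom. Use the anterior compartment as your negative reference. Look for occasional labelled cells, and stain for Calnexin before calling any dots endosomes.

If those cells are present, move further pulsed batches back to 18 °C and fix after one, two and four hours. Add Golgin84, Rab5 and Rab7 stains to see which compartments acquire signal first. Each isolated cell can be read without interference from neighbours.

The evidence comes from Notch with hh-GAL4, so your protein, driver and tissue need their own calibration. Increase the pulse if nothing shows, reduce it if labelled cells adjoin, and sample more closely around surface arrival.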